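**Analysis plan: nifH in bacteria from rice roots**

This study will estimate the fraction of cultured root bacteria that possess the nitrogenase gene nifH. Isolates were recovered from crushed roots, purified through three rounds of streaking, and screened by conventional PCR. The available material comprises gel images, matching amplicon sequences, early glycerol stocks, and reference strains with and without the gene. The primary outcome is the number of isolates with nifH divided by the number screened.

**Case definition.** An isolate will enter the numerator only if it has roughly one or more nifH copies per genome or the gene is found in its genome sequence. Sequenced bands will identify candidates only, because template a thousandfold to a millionfold below carrier levels can remain amplifiable through five purifications.

**Measurement.** Candidates will undergo replicate qPCR for nifH and single-copy rpoB, with equal inputs of early-stock DNA and primers checked for each taxon. Runs will include quantified standards, both reference strains, an extraction blank and melting curves. Abundance will be calculated as nifH copies divided by rpoB copies and plotted logarithmically.

**Classification.** Ratios near or above one will support carriage. Ratios of about 0.001 or less will be tabulated separately as traces, without assigning a source. Intermediate ratios will prompt testing of several colonies. Stability will be assessed by qPCR across five passages.

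**Verification.** Since these boundaries are not validated for nifH, we will sequence ambiguous isolates and members of each cluster. We will search assemblies and raw reads, requiring recognizable flanking sequence and depth at least comparable to the chromosome's.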